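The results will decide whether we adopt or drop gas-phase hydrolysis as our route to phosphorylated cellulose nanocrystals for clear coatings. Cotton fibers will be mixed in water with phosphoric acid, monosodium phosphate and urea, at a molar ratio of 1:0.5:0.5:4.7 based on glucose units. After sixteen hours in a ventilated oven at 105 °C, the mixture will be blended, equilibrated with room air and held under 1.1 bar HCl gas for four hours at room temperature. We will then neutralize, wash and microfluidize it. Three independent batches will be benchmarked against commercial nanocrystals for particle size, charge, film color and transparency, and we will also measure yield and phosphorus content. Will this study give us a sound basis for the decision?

Gas-phase hydrolysis works because HCl dissolves in the thin film of moisture on cellulose, producing very concentrated acid that cuts the disordered regions. In this sequence, nothing is washed out before the gas arrives. Each 162 g of cotton starts with about 282 g of urea and 109 g of phosphate reagents, so the additives outweigh the fiber more than twofold.

Urea swells cellulose and promotes phosphorylation, but it is also a weak base that binds HCl. It decomposes only slowly at 105 °C, so much should survive the oven. Air-dry cotton holds roughly 10 g of water per mole of glucose units, enough to dissolve about 0.2 mol of HCl. Even half the original urea could bind ten times that amount. A continuous gas supply might eventually saturate it, but the fibers would then sit within a thick layer of urea hydrochloride and salts, with slower gas access and heat released by the uptake. Hydrolysis could be weak or uneven, giving coarse fragments, low nanocrystal yield and hazy films. All three batches would share this defect, and the commercial benchmark would not identify its cause.

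HCl could also cleave the phosphate esters, but these are fairly resistant at room temperature, and the charge and phosphorus measurements would show a shortfall. The oven step could yellow the cellulose, but 105 °C is mild, urea moderates the acidity and film color is already being assessed.

As written, the study carries a substantial risk of rejecting a workable route because of leftover reagents. Interference is likely, although its severity is less certain. Wash the phosphorylated fibers to low, stable conductivity after the oven step, then dry and equilibrate them with room air before applying HCl. Keep an unwashed portion of each batch, exposed separately, to learn whether the extra wash is needed. The decision to adopt or drop the method should rest on the washed material.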